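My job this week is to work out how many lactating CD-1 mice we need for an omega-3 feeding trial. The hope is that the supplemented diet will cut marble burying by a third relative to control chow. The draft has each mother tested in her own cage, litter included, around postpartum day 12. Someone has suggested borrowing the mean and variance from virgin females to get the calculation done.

A third of what? C57BL/6J mothers with pups bury about one marble in 20, even in a new cage, and bury more once the pups are removed. If CD-1 mothers are similar, I would be chasing a third of a marble.

Borrowing from virgins will not do either. Repeated low-dose citalopram cuts burying in separated C57BL/6J dams and leaves virgins detectably no different, so I cannot treat the two as interchangeable.

I need a day 12 pilot on control chow, with five to eight dams tested with litters and as many without. Separated dams get 30 minutes on 5 cm of sawdust while their pups stay warm in another room, then 20 minutes with 20 marbles. I will count those at least two-thirds covered.

For 80% power at a two-sided 5% level, each group needs roughly 16 × (SD/difference)² dams, padded for the small pilot. If mothers bury zero to two with pups and clearly more without, I will use the separated dams' SD and a third of their mean, and plan equal separation for both diets.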